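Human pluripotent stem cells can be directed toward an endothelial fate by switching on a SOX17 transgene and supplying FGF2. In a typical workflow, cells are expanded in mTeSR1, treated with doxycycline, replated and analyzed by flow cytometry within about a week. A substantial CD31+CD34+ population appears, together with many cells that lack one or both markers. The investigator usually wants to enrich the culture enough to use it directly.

The telling detail is the mTeSR1 used during expansion. Although it is removed on day 0, the medium in which cells have been growing influences their response to induction. Cultures from this albumin-containing medium may stall around 60% purity, whereas those accustomed to albumin-free E8 can approach or exceed nine cells in ten. Adjusting only the induction leaves this variable untouched, and surplus FGF2 does not compensate.

The remedy is to passage the cells in E8 about three times before converting or banking them. Induction then proceeds in Advanced DMEM/F12 with GlutaMAX and ascorbic acid, using no less than 500 ng/mL doxycycline for at least four to five days. Cells are replated at reduced density on day 2 and receive 25–50 ng/mL FGF2 thereafter. Purity is read as CD31/CD34 co-expression on days 5–8, supported by VE-cadherin staining.

Albumin is only a suspected cause, and the benefit has not been established across lines or for other differentiation methods. Each new line should therefore be tested from both media, with induction and harvest timing held constant.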